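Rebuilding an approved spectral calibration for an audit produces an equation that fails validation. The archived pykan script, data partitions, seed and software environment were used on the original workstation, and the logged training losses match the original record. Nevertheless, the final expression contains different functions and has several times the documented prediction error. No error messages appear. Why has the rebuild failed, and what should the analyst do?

The rebuild most likely diverged at symbolic extraction. Matching losses suggest that the spline network was reproduced, but pykan chooses its formula in a separate step that can select poor functions without raising an error. Check these causes in order:

1. The conversion itself is not repeatable. Even with a fixed seed, it can return a sound equation or a useless one, probably because tiny floating-point differences tip the choice of functions. How often varies, so repeat the identical run about six times, saving each equation and scoring its fidelity (R² against the network's predictions). Differing equations from matching networks confirm this cause.

2. The original analyst made choices outside the script. Look in notebooks and any saved history.txt for manual pruning or fix_symbolic calls, then replay those steps, including the final refit.

3. Different data were cached at extraction. Symbolic fitting uses activations from the latest forward pass, possibly one small batch. Pass the full training set through the model immediately before pruning and extraction.

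4. Extraction settings differed. Compare the function library, simplicity weighting and thresholds with the original record.

To locate the fault quickly, calculate validation error after training, pruning, symbolic conversion and refitting, comparing with archived checkpoints where available. Test the printed equation too, since rounding or omitted scaling can add error.

Rerunning may never recover the approved equation, so apply it directly to the archived validation data. Recovering the documented error supports that calibration, although the gap in its derivation must still be reported. Keep every rebuild, record a deviation, and treat any replacement equation as a new calibration requiring validation. For a replacement, consider Chebyshev or power edge functions, which need no conversion because the network is already a formula.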